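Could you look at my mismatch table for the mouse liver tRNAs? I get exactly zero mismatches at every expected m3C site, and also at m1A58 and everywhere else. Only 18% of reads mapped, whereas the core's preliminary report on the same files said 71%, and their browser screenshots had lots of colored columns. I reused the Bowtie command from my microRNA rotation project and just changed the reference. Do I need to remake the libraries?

You almost certainly don't need new libraries. I haven't seen the table or command, but this sounds like Bowtie accepting only perfect matches. Look for -v 0, common in microRNA pipelines, or -n 0 with a seed covering the read. Either discards reads carrying modification mismatches, explaining both the zeros and the 18% mapping.

Realign the trimmed FASTQs with Bowtie2, since Bowtie's -v mode allows at most three mismatches. I'd start with --very-sensitive-local -N 1 -L 15 against mature mouse tRNAs, with introns removed, CCA added, identical sequences collapsed and mitochondrial tRNAs included. Remove any inherited microRNA length filter, and avoid unique-only or strict MAPQ filtering, because tRNA reads often multimap.

Test one sample first. Mapping should climb toward the core's 71%, with clear mismatches at A58 in IGV. If IGV shows them but the table still says zero, check the counting script and make sure samtools mpileup receives the matching reference with -f. Also use -B and raise its depth cap so that it doesn't discard real signal.

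Ask the core for its command, reference and BAMs as a comparison. For final numbers, consider the mim-tRNAseq pipeline, since its modification-aware alignment helps retain mismatches near read ends that local alignment can clip.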